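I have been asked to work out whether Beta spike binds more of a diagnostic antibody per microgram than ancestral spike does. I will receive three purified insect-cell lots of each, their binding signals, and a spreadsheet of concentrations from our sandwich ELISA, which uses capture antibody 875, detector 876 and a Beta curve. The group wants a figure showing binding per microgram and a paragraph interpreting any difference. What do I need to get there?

Every point in my figure will be divided by an ELISA concentration, so that number comes first. This pair reads ancestral spike about fourfold low against Beta, even though each antibody binds both well separately. If I used the spreadsheet as supplied, equally good binders would look about fourfold apart, in favor of ancestral spike. Neat replicates and parallel curves would give me no warning, because a constant factor preserves both.

First, I need an intact, purified standard for each variant, made in insect cells and handled like the lots. I will avoid anything that has been overheated, since heat damage also lowers the reading. I will measure both standards by A280.

Second, I will put duplicate dilution series of both on one plate. At each usable ancestral dilution, I will calculate r = apparent concentration against Beta / known concentration. I expect something near a quarter, but any correction must use my measured value.

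Third, I will run another preparation of known concentration for each variant, to confirm recovery against its own standard and see whether r holds between preparations.

Fourth, I will repair the concentrations. Each lot contains a single variant, so if r is constant across dilutions and preparations, I can divide the spreadsheet's ancestral values by it. If r varies, I will reassay the lots against a matching ancestral standard that passes the recovery check.

Fifth, I will recalculate how much protein actually went into each binding well. If the wells were loaded using the old values, the ancestral ones received extra, and I will repeat any that fall outside the range where signal is proportional to amount.

Finally, I will plot signal per corrected microgram for every lot. If the gap disappears, I will attribute it to calibration. If it remains beyond the variation among lots, I will write it up as a binding difference.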